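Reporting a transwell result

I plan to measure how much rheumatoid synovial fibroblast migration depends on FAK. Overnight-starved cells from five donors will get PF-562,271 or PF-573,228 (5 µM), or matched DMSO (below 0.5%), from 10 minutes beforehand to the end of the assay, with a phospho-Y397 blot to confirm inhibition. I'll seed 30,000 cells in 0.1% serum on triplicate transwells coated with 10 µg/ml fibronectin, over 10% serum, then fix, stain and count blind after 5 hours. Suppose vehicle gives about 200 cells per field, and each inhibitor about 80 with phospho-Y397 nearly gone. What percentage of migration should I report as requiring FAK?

I start with 30,000 cells and end by counting only those attached beneath the membrane, so I need to ask where the others went. Some may never attach, some stay on top, and some could die or drop into the lower well. FAK inhibition begins before seeding, so poor attachment could look like poor migration. Explaining the whole fall from 200 to 80 would require losing 60% of the cells, which seems unlikely on fibronectin in five hours, although slower spreading could contribute. An unswabbed insert with a viability stain would show this. Division is negligible over that time.

Next I follow the drug, which reaches more than FAK. Both compounds inhibit cellular FAK at well below 5 µM, and the low serum above the membrane leaves little protein to bind them. PF-562,271 also inhibits Pyk2 and some cyclin-dependent kinases, and I cannot assume PF-573,228 is selective at this dose. Their agreement helps, but they are related ATP-competitive compounds and may share other targets. My blot shows that FAK was inhibited without showing that this caused the lost migration. Any off-target contribution comes straight out of my percentage, and here it could be substantial.

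Then I consider what the drug leaves behind. FAK protein is still present and can act as a scaffold without kinase activity. The 80 cells that cross may therefore still be using FAK. With plausible errors in both directions, I cannot even treat the inhibited fraction as a minimum.

I would report that each inhibitor at 5 µM reduced five-hour transwell migration by about 60%, calculated within each donor, with phospho-Y397 nearly abolished. These data do not give a percentage requiring FAK. To get one, I would check whether migration and phospho-Y397 fall together across lower doses, then deplete FAK and rescue with wild-type or kinase-dead protein. Further inhibition by the drugs in FAK-null cells would expose their off-target share.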